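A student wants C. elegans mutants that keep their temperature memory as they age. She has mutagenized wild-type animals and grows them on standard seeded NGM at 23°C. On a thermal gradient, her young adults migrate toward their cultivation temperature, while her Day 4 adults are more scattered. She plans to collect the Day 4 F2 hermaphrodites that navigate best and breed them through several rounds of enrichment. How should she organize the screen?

**1. What will limit recovery, and is adding males enough?**

By Day 4, hermaphrodites have spent most of their own sperm, so even an excellent mutant may leave no descendants. Young males supply sperm, but mating alone gives fewer offspring than mating preceded by one day of FUdR at the onset of adulthood. This DNA synthesis inhibitor is normally used to stop progeny hatching, so avoiding it seems sensible. Provided it is withdrawn, however, it can improve late fertility.

**2. What schedule should she follow?**

She should bleach gravid F1 adults, put the F2 eggs on seeded, drug-free NGM at 23°C, and count from egg preparation.

- At 48 hours, she starts 25 µM FUdR.
- At 72 hours, on Day 1, she washes the worms onto seeded, drug-free plates. They must not remain on the drug.
- At 144 hours, on Day 4, she selects without sodium azide.
- She pools the selected worms with unmutagenized Day 1 males.
- She repeats the pulse and selection on their F2, where recessive mutations can be homozygous again.
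- Once the population clearly beats age-matched wild type, she isolates 8 to 16 individuals and retests their lines on Days 4 and 5.

**3. What should she check?**

The evidence is limited and the mechanism is unknown. Before scaling up, she should compare pulsed and untreated wild type on Day 4, each with and without males. Viable offspring per hermaphrodite and the fraction producing any will tell her how many to collect. She cannot assume a benefit from longer exposure, earlier treatment or later mating.

She should also test young adults of each candidate line with a stimulus giving a half-maximal response, to exclude worms that navigate better at every age. Measuring lifespan and self-reproductive span will expose lines that simply age slowly.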